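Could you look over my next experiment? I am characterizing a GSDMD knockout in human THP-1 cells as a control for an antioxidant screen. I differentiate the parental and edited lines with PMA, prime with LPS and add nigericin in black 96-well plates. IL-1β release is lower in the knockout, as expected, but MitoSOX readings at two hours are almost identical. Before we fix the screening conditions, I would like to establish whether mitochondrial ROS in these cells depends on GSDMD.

First make sure that both lines still have similar numbers of cells contributing to the reading. Nigericin can burst many parental cells while sparing the knockout, and half as many cells at twice the brightness give the same total. Glycine lets you test this because GSDMD pores still operate in its presence, but the final rupture is held back.

1. Give each line four conditions: primed only, primed with glycine, nigericin-treated, and nigericin-treated with glycine. Reserve cell-free blanks and detergent lysis controls.
2. Start glycine at 5 mM one hour ahead of nigericin. Every later solution for those wells needs it, including the dye, wash and reading buffer.
3. Collect medium before staining and assay lactate dehydrogenase (LDH). Using primed-only wells as the baseline, calculate percent release as 100 × (sample − baseline)/(fully lysed − baseline).
4. Require protected parental cells to release about as little LDH as the knockout. Otherwise, reduce the nigericin dose or exposure. This check matters most, since support for the approach is narrow and comes from infected mouse macrophages. SYTOX cannot replace it because that dye enters through the pores.
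5. Stain with 2 µM MitoSOX at 37°C for 30 minutes, rinse gently and measure at 510/580 nm in imaging buffer.
6. Express blank-corrected readings relative to primed-only cells of the matching line and glycine treatment. Repeat on separate days, then test the interaction between line and glycine in a two-way ANOVA.

Alongside this, count retained cells, because glycine will not prevent detachment or apoptosis. Look for nuclear MitoSOX under a microscope, verify that glycine alone does not shift fluorescence, and check that a one-hour pretreatment with 20 µM MitoTEMPO blunts the response.

If parental cells pull ahead only when protected, lysis was probably masking a direct or indirect GSDMD contribution. If the lines remain level with lysis matched, a large contribution at two hours is less likely.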